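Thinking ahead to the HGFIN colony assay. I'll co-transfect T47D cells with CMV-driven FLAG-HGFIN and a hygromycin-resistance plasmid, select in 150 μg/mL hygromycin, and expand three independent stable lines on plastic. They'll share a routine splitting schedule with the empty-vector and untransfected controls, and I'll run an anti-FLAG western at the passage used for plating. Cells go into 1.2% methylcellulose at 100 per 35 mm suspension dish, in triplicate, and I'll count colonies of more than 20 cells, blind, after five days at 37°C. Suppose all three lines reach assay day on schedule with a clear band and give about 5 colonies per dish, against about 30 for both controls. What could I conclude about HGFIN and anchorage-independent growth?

If this result turned out to be misleading despite good controls, I would first suspect that FLAG-HGFIN simply kills cells, since the empty vector cannot reveal toxicity from the protein. To explain a drop from 30 colonies to 5, though, it would have to disable roughly five in six colony-forming cells within five days. These lines have survived selection, expanded on plastic and kept to the controls' splitting schedule. Toxicity on that scale would have made them fall far behind or lose expression, yet all three arrive on time with a clear band. I think general killing is unlikely.

A subtler possibility is the size cutoff. Exceeding 20 cells in five days takes more than four doublings, which is fast for T47D, so many control colonies may only just qualify. Modestly slower division could then leave clusters of 12 to 18 cells uncounted and exaggerate the effect. The shared schedule limits this as an explanation based on general slowing, because even a 20% lower growth rate would compound to about a fourfold shortfall over ten control doublings. Slower division specifically in suspension would be part of the phenotype I am testing. Recording cluster sizes and recounting later would distinguish delay from outright failure.

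I could also have picked poorly growing lines by chance, but three independent lines agreeing, with empty-vector cells matching untransfected ones, makes an integration or selection artefact unlikely.

I would conclude that HGFIN overexpression suppresses anchorage-independent colony formation in T47D, from about 30% to 5% of plated cells, or roughly sixfold at day five, and that general toxicity is a poor explanation. The assay does not tell me whether the detached cells die, arrest or divide more slowly, or whether endogenous levels of HGFIN do the same.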